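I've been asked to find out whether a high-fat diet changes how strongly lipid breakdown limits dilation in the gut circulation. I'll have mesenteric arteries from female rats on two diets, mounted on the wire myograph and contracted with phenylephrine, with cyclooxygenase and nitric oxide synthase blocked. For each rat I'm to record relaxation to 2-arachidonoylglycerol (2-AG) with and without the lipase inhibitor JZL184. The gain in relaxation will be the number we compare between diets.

Everything rests on that gain reflecting protected 2-AG. If I borrow 10 µM from our cell protocols, JZL184 may relax the arteries by itself, and I could end up reporting a dietary difference in sensitivity to the inhibitor. Nobody has pinned down the size or threshold of that relaxation, but it may appear above 300 nM. Since 300 nM already enhances the 2-AG response in these arteries, I have no reason to start higher.

So I'll incubate with 300 nM for 40 minutes, add 2-AG cumulatively from 1 nM to 10 µM, and take each rat's gain as the area under its inhibitor curve minus the area under its vehicle curve.

First, though, I need a few pairs of contracted segments from each diet, one given JZL184 alone and the other matched vehicle. I'll watch them through the incubation and the time a whole curve takes. If JZL184 costs extra tone in either group, I'll lower it for both and retest. If tone holds equally well, I'll run the diet comparison at 300 nM.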